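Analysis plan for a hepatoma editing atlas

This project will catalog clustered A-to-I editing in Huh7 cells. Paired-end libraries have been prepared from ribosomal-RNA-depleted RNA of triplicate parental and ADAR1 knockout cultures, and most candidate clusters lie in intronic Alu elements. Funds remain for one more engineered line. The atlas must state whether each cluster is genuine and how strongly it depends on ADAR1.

The additional line will be an ADAR1/ADAR2 double knockout, because ADAR2 may leave almost half of clustered editing standing after ADAR1 loss, particularly within introns. For sufficiently covered clusters, we will calculate G/(A+G) in parental (P), single knockout (S) and double knockout (D) cells. Clusters will be genuine if 1 − D/P ≥ 0.85, false if essentially unchanged, and otherwise ambiguous. S will determine only ADAR1 dependence, (P − S)/(P − D). Because published residuals are inconsistent, we will check ours by independently calling editing-type and control transitions in both knockouts.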